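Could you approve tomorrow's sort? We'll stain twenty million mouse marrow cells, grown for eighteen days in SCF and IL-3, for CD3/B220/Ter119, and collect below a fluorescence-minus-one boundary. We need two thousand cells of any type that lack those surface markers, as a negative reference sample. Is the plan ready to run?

Your control omits the antibodies altogether, so anything they do besides recognising their targets will be scored as recognition. In cultures of this age, that is a real effect: mast cells bind antibodies nonspecifically and drift over the boundary. Anyone measuring the lineage-negative percentage would underestimate it, and would need matched isotype controls and heparin.

For this to spoil an experiment, however, the wrongly rejected cells have to matter. You need only a tiny sample, of any cell type. Extra binding can push a negative cell out of your collection gate, but cannot pull a positive one in. It costs you only cells that you can spare, so keep the fluorescence-minus-one boundary and sort as planned.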